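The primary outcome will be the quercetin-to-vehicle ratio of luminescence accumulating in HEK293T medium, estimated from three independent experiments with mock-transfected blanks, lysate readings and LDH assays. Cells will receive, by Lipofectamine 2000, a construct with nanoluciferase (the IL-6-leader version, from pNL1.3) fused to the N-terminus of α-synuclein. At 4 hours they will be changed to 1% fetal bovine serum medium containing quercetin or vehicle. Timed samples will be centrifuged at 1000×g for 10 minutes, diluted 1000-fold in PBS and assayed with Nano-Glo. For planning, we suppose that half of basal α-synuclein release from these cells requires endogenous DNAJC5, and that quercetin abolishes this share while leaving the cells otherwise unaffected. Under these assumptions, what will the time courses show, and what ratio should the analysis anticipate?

The straightforward expectation is that luminescence will accumulate in both groups, at half the rate with quercetin, giving a ratio near 0.5. That requires the reporter to leave cells by the same routes as ordinary α-synuclein.

One question is whether a 19 kDa luciferase would hinder export of the 14 kDa protein by DNAJC5. With this construct, however, the fusion will scarcely encounter that pathway. The pNL1.3 luciferase carries the IL-6 signal peptide, which at the N-terminus directs the whole fusion into the endoplasmic reticulum as it is made. It will then leave through the Golgi by conventional secretion. DNAJC5 acts on cytosolic α-synuclein, and any small amount of fusion that escapes targeting will contribute little beside this efficient export. Even if 5% of the signal came from cytosolic reporter, halving that share would give a ratio of about 0.975.

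Under the stated assumption that quercetin does nothing else, both time courses should rise strongly above the mock blanks after an initial expression lag and essentially overlap. Lysate readings and LDH should match between groups, with a large share of total luminescence ending up in the medium despite little cell damage. This result would say nothing about whether native α-synuclein release depends on DNAJC5 or responds to quercetin.

The construct should therefore be rebuilt with leaderless nanoluciferase, such as that in pNL1.1. Brefeldin A should sharply reduce release of the present fusion while largely sparing the leaderless one, and DNAJC5 knockdown will check that the new reporter uses the intended route. The 1000-fold dilution should be reassessed because its signal in the medium will be much lower.

A ratio near 0.5 is the expectation only for that corrected reporter. For the experiment as written, the analysis should anticipate a ratio of about 1.0 throughout.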